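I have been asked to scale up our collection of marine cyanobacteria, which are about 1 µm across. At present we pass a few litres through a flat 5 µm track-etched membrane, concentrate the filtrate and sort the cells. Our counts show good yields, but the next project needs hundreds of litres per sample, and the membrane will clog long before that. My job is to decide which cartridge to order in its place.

A filter's rating says which large particles it stops, and makes no promise that small ones get through. Our membrane has discrete holes, but a cartridge's fibres can catch tiny cells within their thickness. I would have reached for 20 µm, yet that could cost me a third to nearly half of the cells, even with pleats.

So I will order just a few 35 µm pleated polypropylene cartridges, which may well match the membrane. That rating has only narrow support, so I need my own numbers.

I will pump diluted culture through the whole rig at working flow, with replicates for both cartridge and membrane, and count by flow cytometry. Recovery is concentration times volume at the end, divided by concentration times volume at the start. Dividing cartridge recovery by membrane recovery takes out the concentrator's share of the loss. If that ratio is clearly below one, I go coarser. If it is near one, I confirm with a full volume of natural water before ordering more. Extra plankton will come through, and I will leave those to the sorter.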